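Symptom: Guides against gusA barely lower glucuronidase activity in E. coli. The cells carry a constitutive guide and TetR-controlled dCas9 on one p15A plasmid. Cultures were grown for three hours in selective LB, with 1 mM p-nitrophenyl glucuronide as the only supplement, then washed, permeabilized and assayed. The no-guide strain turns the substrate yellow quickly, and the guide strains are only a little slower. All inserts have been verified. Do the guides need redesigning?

Most people would first add the standard dose of inducer, and that is the right move here. Repeat the growth with anhydrotetracycline, typically 100 ng/mL, in every culture, including the no-guide control.

Routine induction causes trouble when dCas9 is driven by pBAD and the target is sensitive to added sugar. In that arrangement, 0.2% arabinose can suppress gusA by itself and make poor guides look good, so you start without it and rely on leaky dCas9 expression. This plasmid uses TetR. Its inducer is not a sugar and does not cause catabolite repression, so there is no such reason to withhold it.

After induction, wash the cells, record OD600, permeabilize them and follow substrate hydrolysis at 405 nm. Normalize each linear slope to cell volume and OD600, then divide the control activity by the guide activity to get fold knockdown. If some guides remain weak, redesign those against the non-template strand near the start codon. If all remain weak, check dCas9 expression first.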